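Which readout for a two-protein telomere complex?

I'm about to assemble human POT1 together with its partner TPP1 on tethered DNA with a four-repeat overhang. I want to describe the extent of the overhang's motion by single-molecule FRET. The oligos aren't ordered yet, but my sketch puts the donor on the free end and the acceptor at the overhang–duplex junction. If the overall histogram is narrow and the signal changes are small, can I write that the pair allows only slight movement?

**Best answer:** The junction acceptor catches my eye, because swing size depends on where that dye sits. For POT1 alone on four repeats, shifting it 4.5 base pairs into the duplex about doubles the biggest upward swings. POT1–TPP1 also gives large swings at that inner site. Its small swings with other labeling come from separate experiments, so the gain from placement alone is uncertain for your pair.

A narrow histogram won't support your sentence either. POT1 alone gives a static-looking peak even though most molecules fluctuate.

Wash away free protein, record at 100 ms per frame, and go through a few hundred molecules individually, looking for opposite donor and acceptor changes. Then exclude proteins coming and going. Compare with bare DNA, titrate free protein, and challenge for 30 minutes with ten-fold excess competitor DNA. Concentration-independent fluctuations with a persistent bound signal indicate a mobile complex.

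Since extent is your question, order both versions, run the 4.5-base-pair one first, and compare swings above each construct's own bound baseline.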